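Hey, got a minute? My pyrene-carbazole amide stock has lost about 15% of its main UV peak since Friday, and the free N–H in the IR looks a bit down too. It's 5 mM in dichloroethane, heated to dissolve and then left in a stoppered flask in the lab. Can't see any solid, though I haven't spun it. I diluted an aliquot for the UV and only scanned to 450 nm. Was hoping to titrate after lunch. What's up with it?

My best bet is photo-oxidation, if the flask has been sitting in the light. Pyrenes and carbazoles can both react photochemically in chlorinated solvents, and ordinary hydrogen-bonded aggregation should mostly reverse at UV dilution. I'd make a fresh stock for this afternoon, using fresh dichloroethane, minimal heat and a foil-wrapped flask. If the solvent is old, pass it through basic alumina to remove acid.

The next candidate is fine precipitate or slowly formed aggregates. Since it needed heating, 5 mM may be supersaturated, and you could easily miss a film on the glass. Dilution error comes third, as it wouldn't explain the IR, though a small IR change could just be baseline.

You can sort these out in about half an hour. First, scan the undiluted stock from 400 to 1100 nm, or as far as you can, alongside the fresh one. New visible or near-IR bands point to oxidation, which your 450 nm cut-off could have hidden, while a smoothly sloping baseline suggests particles. Then spin a portion for ten minutes and warm another in a capped vial in the dark. Make duplicate dilutions of both, and of the untreated stock.

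If the untreated stock now reads normally, it was the dilution. If spinning gives a pellet or lowers the peak, and warming restores it, it's solubility or aggregation, so drop to 1 or 2 mM. Warm the original flask too if you suspect a film. If the peak stays low, assume it has reacted, even without a new band, and look for extra spots by TLC.

Before titrating, read the fresh working solution several times over ten minutes with no titrant. If it drifts, close the shutter between readings and narrow the slits, or switch to toluene if your solubility and wavelength range allow.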